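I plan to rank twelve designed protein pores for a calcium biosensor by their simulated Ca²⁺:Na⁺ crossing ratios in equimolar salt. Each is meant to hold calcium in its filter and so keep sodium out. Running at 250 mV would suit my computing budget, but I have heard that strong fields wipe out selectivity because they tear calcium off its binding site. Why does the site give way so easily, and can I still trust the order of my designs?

Most people would run everything at 250 mV and hope the order survives. Yet simulated CaV1 drops from tens of calcium crossings per sodium crossing at 100 mV to roughly even at 200 mV, so good designs might tie with bad ones. Weakened calcium block is a plausible reason, though the model's scaled charges and restraints may be responsible. Your pores need not share that threshold. Run each at 100 and 250 mV, matching effective voltages across designs, until the confidence intervals are narrow. Unless both settings agree, rank on the 100 mV ratios.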